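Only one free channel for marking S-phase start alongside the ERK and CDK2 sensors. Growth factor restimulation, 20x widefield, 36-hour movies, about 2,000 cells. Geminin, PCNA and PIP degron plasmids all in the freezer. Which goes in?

Put in the PIP degron. It is destroyed through CRL4-Cdt2 as soon as PCNA loads onto replicating DNA, so S-phase entry appears as a sharp fall in nuclear intensity. That is easy to call automatically in 2,000 cells at 20x widefield.

Geminin reports APC/C-Cdh1 inactivation, so choose it only if that commitment step is your real question. Its rise roughly coincides with S entry in cycling cells, but can precede detectable EdU incorporation by about an hour in MCF10A cells in their first cycle after starvation. It could therefore call entry early in your movies, and you would need to measure the offset against EdU, since it may differ in your cells. PCNA is better for distinguishing early, mid and late S phase, but its first foci are faint and are more reliably detected at 40x or by confocal.

For the first run:

- Check that the plasmid is a PIP-only reporter, such as the Cdt1 fragment from PIP-FUCCI. The original FUCCI Cdt1 fragment is degraded through SCF-Skp2 and marks S entry poorly.
- Make a stable line and sort for moderate expression, since very bright cells can take longer to clear the reporter.
- Image every 10 to 12 minutes for S entry, or every 3 to 6 minutes if you need to resolve ERK pulses.
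- Call onset at the start of the sustained fall, requiring at least three declining frames. The half-maximum crossing is more robust in noisy traces, but runs a little late.
- Validate once by ending a movie with 10 µM EdU for 15 minutes. Cells whose signal has recently dropped should be positive.

The main catch is tracking, because the reporter disappears throughout S phase while the ERK and CDK2 sensors, if both are translocation reporters, leave the nucleus when active. If you already have H2B or another nuclear marker, you are set. If this last channel must also provide the nuclear mask, use PCNA instead, since it stays nuclear throughout interphase. In that case, use your highest-NA 20x objective without binning, call entry from the rise in nuclear texture, and check those calls against EdU.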